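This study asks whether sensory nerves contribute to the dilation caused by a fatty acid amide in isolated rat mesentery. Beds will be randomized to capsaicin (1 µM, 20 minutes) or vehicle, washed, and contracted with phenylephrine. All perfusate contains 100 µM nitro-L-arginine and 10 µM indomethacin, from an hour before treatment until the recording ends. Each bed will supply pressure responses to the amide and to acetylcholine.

The primary analysis will be the ordinary comparison of capsaicin beds with time-matched vehicle beds.

That comparison becomes ambiguous when endothelial nitric oxide (NO) contributes to the control response. Calcitonin gene-related peptide released by capsaicin can shut down NO production, while prostanoids keep acetylcholine relaxation looking normal. Here, NO synthase and cyclooxygenase are inhibited in both groups before treatment begins. Capsaicin has no NO component to take away, and prostanoids cannot compensate, so no additional beds are needed to assess NO.

For each bed, we will express relaxation as 100 times the fall in pressure divided by the phenylephrine-induced rise. Phenylephrine will be titrated to give similar tone in both groups. We will report the vehicle mean minus the capsaicin mean with its 95% confidence interval, taking the animal as the experimental unit. Acetylcholine will serve as a check on the remaining endothelial response, which is mainly hyperpolarization.

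A smaller amide response after capsaicin, with acetylcholine relaxation preserved, will be read as support for a sensory nerve contribution under these perfusion conditions.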